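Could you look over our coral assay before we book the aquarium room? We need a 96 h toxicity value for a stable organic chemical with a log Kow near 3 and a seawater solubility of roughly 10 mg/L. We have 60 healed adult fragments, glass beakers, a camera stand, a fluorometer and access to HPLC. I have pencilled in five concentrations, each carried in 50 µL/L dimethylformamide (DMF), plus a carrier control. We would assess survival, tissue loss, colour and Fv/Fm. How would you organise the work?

The change that matters most is dropping the carrier, which your chemical is soluble enough to do without. Even at half the customary 100 µL/L limit, DMF can cause *Montipora digitata* to push out its digestive threads (mesenterial filaments). Survival, tissue, colour and Fv/Fm may reveal nothing at far higher doses, so your carrier control could give false reassurance.

**Prepare the stock.** Keep surplus chemical stirring in seawater, in glass and at assay temperature, for 48 h or longer. Rest it for at least an hour and draw the central 80% into a glass pipette without picking up solids. This saturated water is your ceiling. Pilot widely spaced seawater dilutions, as bleaching and death can lie hundreds of times apart.

**Run the exposure.** Give each group six fragments, one per beaker. Add a seawater control and a group with 80 µg/L CuCl₂, which should bleach with survival and Fv/Fm intact. Move everything into fresh solutions at 48 h.

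**Confirm the doses.** Put fresh and spent water through the HPLC, shortening the renewal interval if losses pass 20%. When 100 × measured/nominal lies outside 80–120%, use mean measured values.

**Analyse the response.** Take each fragment's greyscale brightening between standardized photographs and rescale it over the whole experiment as 100 × (value − minimum)/(maximum − minimum). Under the proposed criteria, seawater controls should score 30% or less, begin with Fv/Fm of 0.45 or more, and all survive, with no more than one losing tissue. Your toxicity value is the bleaching EC50 or the LC50, whichever is smaller.

**Keep a fallback.** If DMF becomes essential, use about 6 µL/L or less in every treatment and retain both controls. That target rests on a single clone, so check your own by scoring ejected filaments and deeply retracted polyps under a stereomicroscope. More of either in the carrier control means cutting the solvent and flagging possible confounding.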